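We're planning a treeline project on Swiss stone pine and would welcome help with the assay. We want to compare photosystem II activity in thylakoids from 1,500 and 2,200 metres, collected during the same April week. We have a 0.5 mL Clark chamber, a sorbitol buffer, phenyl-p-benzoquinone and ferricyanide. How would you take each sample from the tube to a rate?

Your readout is a molecule that crude membranes may take back as well as give off. An unnoticed return flow lowers every estimate, and when it varies along the gradient under study, it can masquerade as the trend you came to find.

In Scots pine, illumination drives oxygen uptake that these acceptors don't abolish and a dark baseline doesn't capture. It is stronger in early spring, when cold coincides with bright light. I'd suspect the same in your species, in which case assays in air could overstate the impairment at the colder site.

Scots pine should be measured from zero oxygen, and I'd try that here. Load buffer with 250 µM quinone and 500 µM ferricyanide, close the chamber, and bubble nitrogen to zero. Add 50 µg chlorophyll in darkness. That lets oxygen back in, so bubble to zero again, about 8–10 seconds. Stop the gas, seal without bubbles and illuminate for 60 seconds. Calculate a net rate from the early linear slope. Run matched aliquots from both elevations in air, and if those are lower or reversed, keep the double purge for every sample.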